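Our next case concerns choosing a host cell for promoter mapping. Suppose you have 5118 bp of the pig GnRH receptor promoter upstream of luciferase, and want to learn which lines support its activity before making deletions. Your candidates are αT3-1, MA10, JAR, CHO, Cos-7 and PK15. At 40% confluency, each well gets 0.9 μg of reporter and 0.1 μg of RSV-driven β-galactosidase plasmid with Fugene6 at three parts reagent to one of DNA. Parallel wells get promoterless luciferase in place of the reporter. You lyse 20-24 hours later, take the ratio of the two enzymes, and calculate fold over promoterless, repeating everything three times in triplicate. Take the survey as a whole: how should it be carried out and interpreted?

The comparison depends on reporter and promoterless wells differing only in the promoter, so each component is worth checking for side effects.

The DNA itself comes first. A 5118 bp insert roughly doubles a typical luciferase vector, so 0.9 μg supplies about half as many reporter copies as promoterless copies. This understates fold activity, but similarly in every line, and matters mainly for borderline calls. It deserves more attention when deletions of different lengths are compared.

The normaliser could also mislead, because RSV strength and endogenous β-galactosidase vary between lines. However, RSV strength cancels when each line is divided by its own promoterless value. Endogenous activity matters only where transfection is poor, which untransfected lysates will reveal.

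Finally, the T antigen in Cos-7 amplifies plasmids carrying an SV40 origin. Standard promoterless luciferase backbones lack that origin, and amplification of the normaliser would affect both sets of wells alike.

The survey can therefore proceed as planned. Dilute the Fugene6 directly into serum-free medium, using 3 μL per μg of DNA, keep the backbones matched, and read both enzymes within their linear ranges. Subtract lysate backgrounds, average the triplicates, and calculate fold over promoterless within each line for each of the three experiments. Activity reproducibly several-fold above promoterless identifies a usable host, although small differences between lines may reflect vector background. The gonadotrope-derived αT3-1 is the likeliest choice for deletions, while activity in other lines shows that they support the transfected promoter without establishing that they express the endogenous receptor.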